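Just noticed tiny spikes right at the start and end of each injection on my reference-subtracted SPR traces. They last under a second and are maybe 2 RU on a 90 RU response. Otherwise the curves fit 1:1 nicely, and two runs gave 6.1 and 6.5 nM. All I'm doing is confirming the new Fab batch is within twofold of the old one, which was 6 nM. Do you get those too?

Those spikes are common, and yours are harmless. The sample reaches the reference and active flow cells a fraction of a second apart, so any bulk refractive index step subtracts imperfectly at the start and end of the injection.

At 2 RU on a 90 RU response, they won't meaningfully affect the fit. You can exclude a second or so around each transition if you want tidier residuals, but there's no need to rerun. With 6.1 and 6.5 nM against 6 nM, your new batch is comfortably within twofold.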